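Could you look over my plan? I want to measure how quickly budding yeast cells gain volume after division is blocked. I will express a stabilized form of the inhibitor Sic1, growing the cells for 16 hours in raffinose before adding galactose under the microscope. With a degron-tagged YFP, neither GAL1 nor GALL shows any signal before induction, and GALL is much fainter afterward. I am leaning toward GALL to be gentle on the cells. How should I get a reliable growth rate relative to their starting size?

A reporter's signal reflects the balance between its production and its removal, so your rapidly degraded YFP can look dark while a promoter is still working. Stabilized Sic1 could meanwhile accumulate, delay division and enlarge the cells, corrupting your starting size.

I would use single-copy, full-length GAL1. Despite roughly 50-fold lower induced output, GALL is leakier in raffinose, probably because it lacks half of the Gal4 site pair that Gal80 needs for complete repression.

First, repeat your comparison with verified single copies of YFP without the degron, at steady state in raffinose. Subtract the reading from unlabeled cells in the same medium, and divide by the similarly corrected, fully induced GAL1 reading. Keep the degron version for checking that induction is prompt and uniform.

Then maintain the Sic1 strain on glucose. Compare its size and budding with the parent's after raffinose growth, and again in an uninduced sample when imaging ends. If they differ, shorten the raffinose step. Once they match, fit volume against time from galactose addition.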